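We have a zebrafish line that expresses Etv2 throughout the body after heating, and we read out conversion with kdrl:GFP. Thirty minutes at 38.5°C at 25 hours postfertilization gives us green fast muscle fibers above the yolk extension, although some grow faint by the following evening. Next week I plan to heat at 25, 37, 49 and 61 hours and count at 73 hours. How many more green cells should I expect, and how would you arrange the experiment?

Expect fewer, and probably almost none. Embryos normally use Etv2 only briefly, and its induced transcript lingers long enough that your schedule approximates constant exposure. That can eliminate even a direct target's reporter. Muscle also stops responding at about 30 hours, so the added shocks cannot recruit new fibers. They can still dim normal vessels and cause cardiac edema.

Keep the single shock as your main condition. Beside it, run two-shock and four-shock groups, all beginning at 25 hours and counted at 73. Give siblings without the Etv2 transgene the same heat treatments. Score ectopic cells, intersomitic vessel brightness and edema in each embryo. The predicted loss rests on qualitative evidence, and this will show whether it holds in your line.

Your faint fibers may be reverting or dying. Track some individually, stain for apoptosis, and reimage a day later. Their survival and maturation depend on VEGF signaling. Confirm any conversion with a muscle lineage label and perfusion.

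Should you move to human cultures, also try several days of uninterrupted ETV2, with and without withdrawal, because those cells can convert that way.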